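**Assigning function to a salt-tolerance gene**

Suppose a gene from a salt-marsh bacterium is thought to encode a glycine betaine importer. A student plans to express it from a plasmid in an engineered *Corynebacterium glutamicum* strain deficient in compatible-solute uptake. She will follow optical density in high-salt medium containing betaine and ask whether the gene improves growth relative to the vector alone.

This comparison assumes that the empty vector is harmless. In the *E. coli* mutant GR536, which carries a prophage, that assumption fails: empty pBAD30 promotes lysis, and an irrelevant insert can reduce it and so appear beneficial. Other hosts need not behave this way, but an unvalidated pairing deserves a check.

The student should prepare the host with no plasmid, with empty vector and with an unrelated insert. She should grow all three at high and ordinary salt concentrations without antibiotic, recording OD600 roughly every six minutes. A linear plot will expose stalls or dips below about 0.25. Matching curves justify keeping the empty vector. A deeper dip with empty vector calls for the unrelated insert, or a vector lacking its cloning site, as the negative control.

The candidate must then outgrow both the plasmid-free host and the unrelated-insert strain. An equal advantage at ordinary salinity would not show rescue of the osmotic defect. She should accept only a benefit specific to high salt, and measure betaine uptake before calling the protein an importer.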